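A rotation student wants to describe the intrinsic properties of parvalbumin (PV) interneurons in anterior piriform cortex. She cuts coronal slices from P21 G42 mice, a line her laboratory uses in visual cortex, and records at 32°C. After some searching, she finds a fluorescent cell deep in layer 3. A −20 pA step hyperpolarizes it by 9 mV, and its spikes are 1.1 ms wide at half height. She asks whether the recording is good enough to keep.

**1. What is the input resistance, and does it justify rejecting the cell?**

Dividing 9 mV by 20 pA gives 450 MΩ, about seven times the neocortical value. Visual cortex criteria would reject it, yet it is ordinary for piriform G42 cells, which have broad spikes, adapt strongly and reach only about 70 Hz. She should keep it if the recording is stable, and approach rheobase in 10 pA steps.

**2. What should the search for a cell have suggested?**

Scarce, deep labeling can mean that a transgene marks a different kind of neuron in this region. She cannot assume that she has the familiar fast-spiking cells in smaller numbers.

**3. How can she tell whether these cells suit her project?**

The reference values are tentative, so she needs her own controls. Fast-spiking neocortical cells in the same slices would argue against damage. She should then record piriform PV-Cre cells, convert both groups' properties to z-scores, cluster by Ward's method and stain for PV. If the groups separate, her project needs PV-Cre.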